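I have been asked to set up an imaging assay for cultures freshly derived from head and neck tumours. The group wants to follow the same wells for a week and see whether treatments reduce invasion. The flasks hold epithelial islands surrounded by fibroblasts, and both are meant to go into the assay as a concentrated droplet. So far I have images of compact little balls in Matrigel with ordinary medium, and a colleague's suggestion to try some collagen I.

What I need above all is a well that is still measurable on day seven. Those fibroblasts will be packed together, and collagen would activate them and give them fibres to pull. I could lose the gel around day five and mistake the shrinkage for a treatment effect. I know of no safe dose, so I will use Matrigel alone at 4 mg/mL.

Invasion will have to come from the medium. I will collect DMEM/F12 with 10% fetal bovine serum from cancer-associated fibroblasts at 80–90% confluence, spin it, pass it through a 0.22 µm filter and freeze a pooled batch. That gets mixed 1:1 with complete Endothelial Cell Growth Medium 2, which brings EGF, FGF2, IGF1 and VEGF.

I will keep the concentrated droplet, 5,000 cells in 5 µL, since dispersed cells grow slowly. Feeding every two or three days seems reasonable, though it is untested.

Support for all this is thin. I will first run each isolate untreated for the whole week, watch for retraction, and stain for E-cadherin and vimentin to check that both populations persist.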